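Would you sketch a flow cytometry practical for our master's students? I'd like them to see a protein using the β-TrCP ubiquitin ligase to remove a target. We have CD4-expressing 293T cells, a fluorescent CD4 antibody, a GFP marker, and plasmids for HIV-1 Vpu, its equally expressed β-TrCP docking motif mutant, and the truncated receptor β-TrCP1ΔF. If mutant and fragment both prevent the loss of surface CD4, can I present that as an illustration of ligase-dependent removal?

Build the session around staining surface CD4 on cells given wild-type Vpu, mutant Vpu, or wild type plus fragment. For this target, the usual interpretation is right.

Those two interventions act on a single motif, so they can mislead when they are the only grounds for invoking the ligase. That concern applies to Vpu's antagonism of the antiviral protein tetherin, where depletion results conflict between groups and researchers must test their own cells. Your antibody detects CD4. In CD4-expressing 293T cells, knocking down endogenous β-TrCP2 impairs CD4 removal, in agreement with mutant and fragment, so the direct evidence already exists.

1. Transfect those three conditions, plus empty vector and fragment alone, with GFP throughout and equal total DNA.
2. Stain intact cells and gate on live, single, GFP-positive events.
3. Divide median CD4 fluorescence by that of the corresponding sample without Vpu.

Students should expect low CD4 with wild type and much more with either intervention. Run the practical as proposed and teach it as β-TrCP-dependent removal.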